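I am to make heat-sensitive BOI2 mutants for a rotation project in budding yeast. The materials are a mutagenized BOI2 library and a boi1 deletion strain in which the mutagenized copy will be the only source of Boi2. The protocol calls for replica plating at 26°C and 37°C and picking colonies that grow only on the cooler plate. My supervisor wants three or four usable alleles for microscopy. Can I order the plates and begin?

The target is three or four usable alleles, and that decides how much a missed mutant matters to me.

I pause over Boi proteins because of the paralog. In cells deleted for both genes, some plasmid-borne mutants of full-length BOI1 grow at 26°C, fail at 35°C and grow quite well at 37°C. A screen at 37°C discards them, so 35°C is the temperature to use for those alleles. Hotter cannot simply be assumed to be stricter.

That reversal isn't established for BOI2, though, and conventional screening at 37°C does yield BOI2 mutants. Even if my screen passed over some alleles that grow at 37°C, I would still have what was asked for. I won't be claiming a complete collection, and every allele I keep will be one I have watched fail at the temperature I'll use later.

So I'll replica plate at 26°C and 37°C, pick colonies that grow only at 26°C, and restreak them at both temperatures to confirm. The protocol stands as written, and I'm ordering the plates.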